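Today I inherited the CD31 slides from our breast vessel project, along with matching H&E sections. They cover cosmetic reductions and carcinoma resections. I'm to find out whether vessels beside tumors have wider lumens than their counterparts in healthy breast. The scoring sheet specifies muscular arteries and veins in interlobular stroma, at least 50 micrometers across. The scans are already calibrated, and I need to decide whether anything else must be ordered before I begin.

I should use the existing CD31 slides and start measuring. The reason I might have ordered another antibody concerns capillaries inside normal lobules. Those can be predominantly CD36-positive with CD31 and von Willebrand factor undetectable, unlike the CD31-positive, largely CD36-negative vessels of carcinoma. If I were comparing total microvessel density, I would validate the CD36-only structures and accept vessels with either marker to avoid shortchanging the healthy group.

My sheet, however, admits only sizeable muscular vessels between lobules. Larger vessels generally retain CD31 in normal breast, and I can recognize their walls on H&E anyway. Unstained capillaries would never have qualified for this dataset.

I'll mask the sample labels, select eligible vessels systematically, and measure each lumen's short axis to limit the effect of oblique cuts. I'll keep arteries and veins separate and compare patient-level summaries.

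Since published staining patterns vary among labs, I'll check a few vessels from each group against H&E to confirm that their lining is labeled. My conclusion will concern the caliber of these larger vessels only.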